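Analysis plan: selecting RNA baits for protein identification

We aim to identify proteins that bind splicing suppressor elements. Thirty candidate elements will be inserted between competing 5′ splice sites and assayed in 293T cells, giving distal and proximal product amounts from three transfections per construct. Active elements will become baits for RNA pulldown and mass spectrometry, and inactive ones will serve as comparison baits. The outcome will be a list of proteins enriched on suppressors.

The protein list depends on correct bait labels. Inserts presumed neutral differ in this system, and even published controls can suppress the proximal site. A lone reference could therefore put true suppressors among our comparison baits and obscure their binding partners.

Labels will rest on nine unrelated, length-matched references, transfected with the candidates and screened for exonic enhancers, exonic silencers and conserved intronic motifs. The response will be distal / (distal + proximal).

References that both contain a motif and shift as predicted will be excluded and listed. We will regard the motif as a probable explanation, while allowing that the match may be incidental. Unexplained outliers will be retained.

Each candidate will undergo a t test against the reference mean at p < 0.01, comparison with the between-reference spread, and a second test against the most suppressive retained reference. These rules expose baseline variation but have no demonstrated advantage in accuracy.

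Candidates meeting all criteria will be suppressor baits, and those near the reference center will be comparison baits. Intermediate candidates, which may be weak suppressors, will enter neither group.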